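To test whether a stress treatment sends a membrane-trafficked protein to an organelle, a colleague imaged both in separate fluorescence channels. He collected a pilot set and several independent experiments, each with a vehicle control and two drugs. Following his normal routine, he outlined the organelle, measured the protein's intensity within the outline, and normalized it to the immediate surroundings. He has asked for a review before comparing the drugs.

Protein delivered on vesicles can accumulate next to an organelle while sharing almost no pixels with it. This analysis would count that protein as background, so stronger recruitment could produce a lower value. Replication would only repeat the error.

The most important revision is to inspect intensity profiles across the organelle separately for each treatment. One protein can adopt different arrangements: Ral GTPases tend to form neighboring puncta at mitochondria after CCCP, but rings after valinomycin. Where peaks coincide throughout, overlap is adequate. If any treatment gives offset peaks, he should measure proximity in all groups.

To do so, he should median filter, top-hat filter and threshold both channels. Within a sliding square window, he then counts organelle pixels, m, protein pixels, p, and their union, u. Each window receives min(m/p, p/m) × (m + p)/(2u), or zero when either signal is absent. He averages the nonzero values and compares groups using the means of independent experiments.

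The window sets the meaning of near. Too small a window misses neighbors, and too large a window just compares total areas. He should test powers of two from 4 pixels to a cell's width on the pilot controls, and lock the size that separates them best. Choosing it on the final data would exaggerate significance.

Because the score depends on mask area and omits single-channel windows, he should vary the thresholds and record how many windows are omitted. Stress can also crowd organelles together, so he should check whether puncta lie closer to them than puncta scattered randomly through the same region.

A negative conclusion requires unchanged proximity as well, plus evidence that the drugs acted. A positive one establishes nearby accumulation, leaving contact and membrane insertion open. The index has had little validation and has not been shown to outperform direct distances, so he should see whether the two agree.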